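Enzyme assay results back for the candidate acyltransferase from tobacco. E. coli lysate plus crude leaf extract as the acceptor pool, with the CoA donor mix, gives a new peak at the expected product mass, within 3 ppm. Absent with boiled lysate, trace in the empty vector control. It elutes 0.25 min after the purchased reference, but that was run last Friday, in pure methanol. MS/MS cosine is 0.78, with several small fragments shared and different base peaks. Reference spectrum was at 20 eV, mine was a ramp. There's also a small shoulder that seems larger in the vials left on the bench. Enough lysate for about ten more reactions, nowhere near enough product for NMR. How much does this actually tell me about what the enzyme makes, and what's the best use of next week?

You have good evidence for an enzyme-dependent product with the expected formula, but not for its identity. My best bet is the expected compound or an isomer. The retention gap and cosine can't distinguish these, because day, solvent and collision energy all differed. The empty vector trace probably reflects host activity, leaf extract background or carryover.

I'd spend the week like this:

- Find the acyl ion in both existing spectra and subtract it from the precursor to get the acceptor's mass. With mixed substrates, a donor with one less oxygen and an acceptor with one more give the same formula. Cinnamoyl (m/z 131.05) in place of coumaroyl (147.04), for example, would suggest a different pairing and could explain the base peaks.
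- Use existing product next. Run sample, reference in matching solvent, and a roughly 1:1 spiked mixture back to back, with MS/MS at 10, 20 and 40 eV. Two peaks exclude the reference compound. One peak on a shallow gradient, with matching spectra, strongly supports it, especially if repeated on a second column chemistry.
- Reinject one aliquot after 0, 4 and 24 hours on the bench. A same-mass shoulder growing at the main peak's expense suggests acyl migration, or cis/trans isomerisation if the acyl group is a hydroxycinnamate. A foil-wrapped vial tests for light. Keep samples cold, dark and mildly acidic.
- Use about six reactions with pure candidate acceptor and a single donor, chosen to fit the fragments: two complete, plus no donor, no acceptor, boiled and empty vector controls. This establishes the substrates, which crude extract cannot.

Freeze the remaining lysate in aliquots. If the reference doesn't match, report the formula and substrates with the position unassigned, then try other isomer standards before scaling up for NMR.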